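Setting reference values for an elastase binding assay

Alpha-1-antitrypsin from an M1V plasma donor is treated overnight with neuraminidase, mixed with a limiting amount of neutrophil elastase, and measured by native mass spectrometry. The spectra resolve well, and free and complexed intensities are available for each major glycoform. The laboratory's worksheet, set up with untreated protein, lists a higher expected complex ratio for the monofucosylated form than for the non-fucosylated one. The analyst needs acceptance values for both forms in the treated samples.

Most people would copy the existing values, since neuraminidase leaves fucose attached. That overpredicts the fucosylated form's relative binding. Core fucose appears to work by repositioning the sialylated glycan tips at Asn271 (precursor numbering), which can reach the reactive center loop. Without sialic acid, the advantage disappears. Give matching mono- and non-fucosylated forms of desialylated M1V one expected ratio, and keep separate values for untreated M1V.

Verify this on your material as follows.

1. Give untreated and desialylated aliquots the same substoichiometric elastase dose, and compare them wherever both spectra resolve.
2. Confirm complete digestion, because one remaining sialic acid (291 Da) can pass for two fucoses (292 Da).
3. Pair peaks that differ only by one fucose (146 Da). Keep variants apart, since M3 is just 14 Da lighter and shows no fucose effect even when sialylated.
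4. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), in at least three independent experiments.
5. Share a reference when F and its uncertainty lie within your tolerance around one. If treated M1V stays above one, look for residual sialylation and overlapping adducts.
6. To distinguish linkages, digest another aliquot with neuraminidase and galactosidase. Antennary fucose protects one galactose, making that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da. Equal binding after this trimming does not exclude an effect in intact protein.
7. Locate the fucose by glycoproteomics. Expect about nine tenths of Asn271 fucose to be core-linked, with antennary fucose mainly at the distant Asn107.

Repeat the comparison for every new protein or variant. Desialylated alpha-1-antichymotrypsin, for example, retains glycan effects and needs separate references. The loss of the M1V effect is established by measurement, but the repositioning mechanism is inferred, and R is not an equilibrium binding constant.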